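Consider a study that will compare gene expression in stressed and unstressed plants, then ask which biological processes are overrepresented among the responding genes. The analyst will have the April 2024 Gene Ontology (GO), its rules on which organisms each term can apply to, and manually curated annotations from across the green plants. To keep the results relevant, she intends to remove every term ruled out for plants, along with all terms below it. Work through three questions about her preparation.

**What could she lose?**

She could lose known plant functions without any warning. In this release, curators assign Arabidopsis root genes to epidermal cell fate specification, which lies below epidermis development, a term excluded from green plants. Her deletion removes both, so neither can be tested.

**What should she do beforehand?**

She should list the terms due for removal, once with and once without following "regulates" links, and intersect each list with the curated plant annotations. How frequent the clashes are remains unsettled, so she needs her own count. If there are few, she reads their sources. She moves an annotation if a plant term fits, exempts its term if the biology is sound, or drops it if unsupported. Then she removes the rest.

**What if many valid annotations clash?**

She should assemble her vocabulary from curated plant terms, plant-only terms and all their ancestors. In plants this keeps roughly a quarter of GO, admits animal ancestors and omits valid terms lacking annotations. She should inspect for both faults, and first try hiding the animal terms and adding the missing ones manually.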